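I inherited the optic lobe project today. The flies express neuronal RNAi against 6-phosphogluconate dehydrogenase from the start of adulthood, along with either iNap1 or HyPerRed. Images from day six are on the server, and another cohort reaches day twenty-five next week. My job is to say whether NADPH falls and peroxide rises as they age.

These images come from proteins that must keep working inside the cells we are disturbing. Prolonged knockdown might extinguish them beyond normal ageing, and I could mistake that for falling peroxide. The evidence is thin, so I'll check directly. For each genotype and age, I'll require fluorescence above sensorless tissue and a response to added oxidant, comparing only ages where every group passes. I'll count dark brains as unmeasurable. I'll also fix some day-twenty-five brains and divide 4-hydroxynonenal staining by N-cadherin staining, giving me a damage measure that needs neither sensor.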